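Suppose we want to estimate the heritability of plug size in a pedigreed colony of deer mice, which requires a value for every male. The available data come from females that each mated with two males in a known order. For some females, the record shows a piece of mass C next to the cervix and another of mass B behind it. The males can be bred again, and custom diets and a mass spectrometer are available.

Let the males deposit masses P and Q, in that order, and let D be the amount of the first plug lost. Suppose all the second plug stays, but an amount x joins the cervical piece. Then

C = P − D + x, and B = Q − x.

Thus B understates Q by x, while C overstates the first male's remnant by x. Assignment by position assumes x = 0, which a clean break does not guarantee. Such mixing occurs in bank voles, although the evidence is too thin to supply a correction or a frequency for deer mice.

Two weights cannot determine four unknowns. We therefore record positions, C, B and their sum, enter P and Q as missing for suspected or confirmed mixtures, and report how many cases leave the individual mass analysis. They remain in retention analyses, unconfirmed if scored visually.

Removing the rival removes x. Hence each male's value should come from a single mating after at least a week's rest, or from seminal vesicle mass once it is shown to predict single-male plug mass in this colony.

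To check origin, even for intact plugs, which are usually the second male's but can be fused, we need a label. Feed one male for at least 40 days on a diet in which half the lysine carries carbon-13, and give his rival an unlabelled equivalent. Sample both halves of each piece, or both ends of an intact plug. Digest with trypsin and use mass spectrometry to measure an abundant plug peptide that has one lysine and occurs in all samples.

If the labelled male supplies a share s, and a fraction r of his peptide is heavy, the heavy and light peak areas satisfy H / (H + L) = sr. Therefore

s = H / [r(H + L)].

Confirm from single matings that r is roughly 0.5, and check s against other plug peptides. Since s can vary along a mixed plug, multiplying it by total mass will not reliably recover either contribution. Direct assignment holds only for plugs with one confirmed source.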